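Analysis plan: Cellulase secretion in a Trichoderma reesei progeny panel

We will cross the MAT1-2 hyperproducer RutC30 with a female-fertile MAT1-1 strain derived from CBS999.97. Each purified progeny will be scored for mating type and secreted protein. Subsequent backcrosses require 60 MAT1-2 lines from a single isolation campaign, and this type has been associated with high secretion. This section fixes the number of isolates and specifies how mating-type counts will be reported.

Because RutC30 is mutagenized and chromosomally rearranged, its viable progeny need not segregate 1:1, even when sampled randomly. We will plan on a whole-population MAT1-2 fraction of p = 0.27, at which 120 isolates would provide only about 32 lines. The association with secretion represents enrichment over this low baseline and will not reduce the sample size.

The average requirement is 60/p, or about 222 isolates. The smallest n satisfying np − 1.645√(np(1−p)) ≥ 59.5 gives approximately 95% assurance and equals 265. We will budget for 327, using the lower confidence limit of 0.22, and divide by our establishment rate to set the number picked.

Ascospores will be spread at about 30 per water-agar plate and held at 30°C for at least 48 hours. Every germling on each plate used will be taken, and cultures will be typed against fertile testers of both types.

The planning value has limited support and may not transfer between parental pairs. We will therefore compare it with our overall fraction and binomial interval. Frequencies among high secretors will be judged against our measured overall fraction.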